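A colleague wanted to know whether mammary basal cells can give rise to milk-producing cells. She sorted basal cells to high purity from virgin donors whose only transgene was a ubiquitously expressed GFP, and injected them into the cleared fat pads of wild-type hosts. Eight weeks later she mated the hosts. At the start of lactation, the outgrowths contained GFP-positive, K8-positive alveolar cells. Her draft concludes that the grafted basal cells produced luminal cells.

Trace the GFP to its source, which here can only be the graft, and accept her conclusion. Green luminal cells after pregnancy are suspect in K14-rtTA/TetO-Cre mice, because that driver can switch on a reporter in luminal cells without doxycycline. Those experiments need never-induced controls at the same stage. Her donors carry no Cre, and her hosts have no reporter to switch on. She should report her sort purity as usual and describe the result as basal cell potential after transplantation, which can differ from fate in an intact gland.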